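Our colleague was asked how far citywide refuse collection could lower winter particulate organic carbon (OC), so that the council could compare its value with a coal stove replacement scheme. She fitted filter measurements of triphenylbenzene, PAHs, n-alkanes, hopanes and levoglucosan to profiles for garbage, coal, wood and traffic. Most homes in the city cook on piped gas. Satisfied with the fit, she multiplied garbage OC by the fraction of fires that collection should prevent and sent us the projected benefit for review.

A source's share of the PAHs on a filter can be far larger than its share of the carbon. Gas combustion is such a source, and when it is missing from a mass balance, others take over its PAHs and bring much more OC with them. Triphenylbenzene is just one weighted term resisting this. Gas worth a percent or two of OC can, by its absence, lift garbage by about half, and the projected benefit rises in proportion. Coal can rise too, by a different factor, so the errors need not cancel in the council's comparison.

She should make a run containing natural gas her base case, then remove only that profile and compare every source. Overpredicted triphenylbenzene would suggest that garbage is absorbing other emissions. Neither steady R² and χ² nor less unapportioned OC justifies the shorter source list.

She should then recalculate both benefits as base source OC times the fraction prevented, with sensitivity ranges. The shift's size is not well established, so she must refit instead of discounting her present figure.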